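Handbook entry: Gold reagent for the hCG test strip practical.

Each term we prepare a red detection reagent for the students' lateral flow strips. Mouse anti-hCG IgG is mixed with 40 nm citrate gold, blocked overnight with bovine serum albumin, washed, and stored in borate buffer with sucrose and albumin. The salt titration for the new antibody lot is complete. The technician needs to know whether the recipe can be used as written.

1. Review the blocker. Overnight excess PEG-thiol can leave adsorbed antibody undetectable, whereas a sulfur-terminated PEG linker preserves about half. Reports vary, so measure retention in any such preparation. This recipe blocks with albumin and adds no thiol reagent, so it needs no linker.
2. Adsorb the IgG at the titrated amount, because passive attachment suits these conditions.
3. Block and wash as written, to cover exposed gold and remove free antibody.
4. Run hCG-positive and hCG-negative strips, to confirm that the new lot works.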